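Dear student,

Seeing a protein resist cold detergent in two strains, you might decide that it clings equally well to membrane rafts in both. Yet even feeble association survives the cold. Near 20 °C, the weakened protein can dissolve while the normal one holds. Any test that is so easily passed lumps the impaired with the healthy, which brings me to your plan.

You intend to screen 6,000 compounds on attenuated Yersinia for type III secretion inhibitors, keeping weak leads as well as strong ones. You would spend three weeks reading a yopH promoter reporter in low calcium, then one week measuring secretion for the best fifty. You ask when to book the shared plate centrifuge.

Your reporter is the cold extraction, and a partly inhibited bacterium is the weakly attached protein. Transcription falls through feedback that probably needs secretion to drop by something like 70%. Compounds achieving 30–50% can look inert and never reach your last week.

Book the centrifuge from the first day, because finding those compounds means measuring secretion across the whole library. Extending your shortlist is unlikely to rescue them, and I know of no tested adjustment, like warming the detergent, that would. Use a YopM–β-lactamase strain, spin every plate after two hours at 37 °C, and assay the supernatants with nitrocefin. Aim to detect 30% inhibition, and keep the final week for toxicity checks, β-lactamase controls and confirming gels.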